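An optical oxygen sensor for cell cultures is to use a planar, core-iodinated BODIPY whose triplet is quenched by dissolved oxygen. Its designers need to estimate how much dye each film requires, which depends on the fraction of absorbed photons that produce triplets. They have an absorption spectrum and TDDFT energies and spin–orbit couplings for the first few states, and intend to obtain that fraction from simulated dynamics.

Start from the yield, Φ = k_ISC/(k_ISC + k_other). The intersystem crossing rate k_ISC depends on singlet–triplet mixing. For coupling V across a gap Δ, perturbation theory gives a mixed-in weight w ≈ (V/Δ)².

The spin–orbit operator rotates one iodine p orbital into a perpendicular one. Two ππ* states offer no such rotation, whereas a ππ* state and an iodine lone-pair (nπ*) state do.

Take illustrative values. A nearby ππ* partner with V = 3 cm⁻¹ and Δ = 1,000 cm⁻¹ gives w ≈ 10⁻⁵. A distant nπ* partner with V = 800 cm⁻¹ and Δ = 16,000 cm⁻¹ gives 2.5 × 10⁻³. The distant state therefore belongs in the dynamics.

Its energy must also be right. B3LYP can fit absorption while lowering this charge-transfer state by upwards of 8,000 cm⁻¹, quadrupling w.

The procedure follows. Add ADC(2) roots until all iodine nπ* states and the lowest C–I σ* states appear. Match TDDFT states by orbitals, discard functionals that badly underestimate them, and propagate with the strong partners included. How much Φ changes is not established, so check it against a measured yield before fixing the loading.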